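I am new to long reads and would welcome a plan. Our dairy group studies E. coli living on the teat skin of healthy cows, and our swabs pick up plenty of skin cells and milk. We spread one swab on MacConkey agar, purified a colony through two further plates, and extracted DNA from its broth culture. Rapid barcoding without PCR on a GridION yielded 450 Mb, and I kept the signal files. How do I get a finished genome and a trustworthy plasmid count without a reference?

What decides the workflow is the material you extracted. Had you sequenced the swab itself, cow DNA could have dominated. Reads left after removing cow alignments would still have included bovine repeats, which can exaggerate depth and masquerade as plasmids. That is when selecting native reads by Dam 6-methyladenine helps with a bacterium like yours.

You extracted from a colony-purified culture, however, so the skin cells and milk never reached the library. Follow the standard route for an isolate, with no host subtraction or methylation selection.

1. Basecall with the most accurate model for your flow cell, demultiplex, and trim adapters and barcodes.
2. Review read lengths and quality, and remove the worst reads. Save the shorter reads, since small plasmids may be represented only there.
3. Calculate coverage as retained bases divided by expected genome size. Your 450 Mb over roughly 5 Mb gives about 90-fold before filtering, and you can reasonably treat that as bacterial coverage.
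4. Run Flye or a similar assembler with the setting appropriate to your read accuracy.
5. Open the graph in Bandage. Look for one circular chromosome of about 4.5 to 5.5 Mb, with any plasmids as separate circles.
6. Polish with a model matching your basecaller, then map all reads back. Coverage should be fairly even within each contig, and reads should span each circular join.
7. Confirm the species, assess completeness and contamination, and annotate the genome, including plasmid replication genes.
8. Check small circles for artificial duplication, and examine leftover reads for plasmids the assembler missed. Settle uncertain cases with PCR or a plasmid preparation on a gel.

If the graph remains unresolved, investigate bacterial repeats longer than your reads or a mixed culture. Filtering on Dam marks would not resolve those repeats or separate two E. coli strains, and it might discard plasmids with few Dam sites.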